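Longer cutting should mean more rearrangements, or so a yeast engineer would think. Yet survivors of days of Cas9 activity at repeated DNA carry about as many changes as survivors of a short pulse. Most have shed the Cas9 gene, probably as a result of the cutting.

Longer culture can also disappoint in screens with base editors, which permanently rewrite single DNA letters. After about three weeks, editing can decline, possibly because cells with weak editor activity multiply faster. In each case, prolonged pressure seems to reward escape.

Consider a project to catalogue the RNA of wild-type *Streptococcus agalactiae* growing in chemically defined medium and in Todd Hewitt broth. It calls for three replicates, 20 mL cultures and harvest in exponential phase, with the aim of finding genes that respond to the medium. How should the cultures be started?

Time in defined medium corresponds to time with the enzyme running. On limited evidence, one to three overnights can enrich mutants of FabT, the repressor of fatty acid synthesis. Expression changes caused by a mutated regulator could then pass for the wild type's response.

Start all replicates in Todd Hewitt, with one overnight and a subculture to OD600 0.4. Save pellets, wash twice in sugar-free defined medium, and inoculate both media at 0.05. Harvesting near 0.4 allows only three generations, whereas an overnight plus subculture can add ten or more. Sequence *fabT* from the pellets and each harvested population before interpreting the RNA.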